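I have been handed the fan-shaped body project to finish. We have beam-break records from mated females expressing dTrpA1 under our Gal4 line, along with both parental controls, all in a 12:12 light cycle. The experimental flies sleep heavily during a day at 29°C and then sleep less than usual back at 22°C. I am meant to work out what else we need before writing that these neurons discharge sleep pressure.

The usual approach would be to add video and arousal tests and call the dip a negative rebound, but neither test locates the responsible cells. Our line may also label the ventral nerve cord, which could cause the dip while the brain causes the sleep.

So I will first repeat the experiment with and without tsh-Gal80, which represses Gal4 in the cord. Identically imaged GFP must disappear there and remain in our target, which must not express tsh. All genotypes, including parental controls with and without Gal80, will share a baseline, 24 hours at 29°C and a full recovery day, with sex and lighting unchanged.

For each phase, I will subtract the controls' change from baseline from the experimental change, then test directly whether Gal80 alters that effect.

Comparable induction without the dip would mean that the dip needs tsh-expressing cells and should not be called rebound. If both survive, homeostasis is merely possible. If both go, I cannot credit the brain alone. Evidence for such a split is thin, so our line needs its own answer.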